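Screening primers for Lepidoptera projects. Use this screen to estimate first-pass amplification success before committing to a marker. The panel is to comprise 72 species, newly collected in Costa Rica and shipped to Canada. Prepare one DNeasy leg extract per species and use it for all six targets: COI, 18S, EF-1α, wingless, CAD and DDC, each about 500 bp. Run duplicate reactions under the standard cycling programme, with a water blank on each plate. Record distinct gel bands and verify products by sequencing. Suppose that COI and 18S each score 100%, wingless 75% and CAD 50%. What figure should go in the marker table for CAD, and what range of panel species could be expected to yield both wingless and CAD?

I first wonder whether some CAD failures are really bad extracts, since tropical collection and shipping can degrade DNA. However, every extract yielded verified COI and 18S products of about the same length, which excludes wholly unusable DNA and strong general inhibition. Both targets are multicopy, so they could conceal a marginal supply of single-copy template, but wingless shows that at least 54 extracts support a low-copy nuclear reaction. Even if all 18 wingless failures were poor extracts that also failed for CAD, excluding them would raise CAD only to 36 of 54, or 67%. That extreme seems unlikely with newly collected legs, which normally provide ample DNA for 500 bp products.

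I also ask whether the primers assume something this material lacks. Primers for nuclear coding genes are sometimes designed on cDNA or on a narrow set of taxa, so introns or mismatches in a diverse genomic panel could prevent amplification under standard cycling. Those could account for many of the failures, but they are exactly what someone trying these primers on leg DNA would encounter. They belong in a first-pass success figure, provided that I don't interpret a missing band as a missing gene or as the limit after optimization.

I would therefore enter 50% for CAD, or 36 of 72 species, labeled as sequence-verified first-pass success under the standard programme. Wingless works in 54 species, so the overlap must be at least 54 + 36 − 72 = 18 and can be at most 36. Between 18 and 36 species, or 25 to 50% of the panel, will yield both. Independence would give 27 species, or 37.5%, and shared sensitivity to template quality might push the number somewhat higher. Because the same extracts were used throughout, the exact overlap can be read from the species records.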